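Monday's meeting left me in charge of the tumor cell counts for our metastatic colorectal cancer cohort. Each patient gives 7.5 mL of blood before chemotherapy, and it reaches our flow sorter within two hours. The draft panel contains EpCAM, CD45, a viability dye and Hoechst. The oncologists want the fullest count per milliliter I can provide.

Above all, I must keep EpCAM-positive cells regardless of CD45. Genuine tumor cells can acquire it from leukocyte vesicles, and excluding them might lose a third, although estimates vary enormously. I'll add one lineage channel containing CD3, CD14, CD16, CD19, CD20 and CD56, leaving CD45 merely to subdivide the lineage-negative candidates. That rescues only some, as others carry CD3, CD14 or CD16. So I'll collect lineage-positive candidates separately and judge them by microscopy, ideally with copy-number profiles. My total will include both lineage-negative subsets plus whichever of those prove malignant.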